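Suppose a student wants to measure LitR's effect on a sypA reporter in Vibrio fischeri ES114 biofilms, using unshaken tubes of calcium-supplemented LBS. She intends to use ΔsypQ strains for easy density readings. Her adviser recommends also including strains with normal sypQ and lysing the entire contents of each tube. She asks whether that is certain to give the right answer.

**What happens if she skips this?** She sees a roughly twofold rise on removing LitR, which nearly vanishes in matrix-producing cells.

**Will the advice work?** Yes, testing both backgrounds with and without LitR can expose that disagreement. Harvesting everything should address missed biofilm cells, but is unproven as a fix.

**What should she do?** She should lyse all growth, confirm lysis microscopically, and compare fold changes in activity per unit protein. Given clear signals, she keeps the ΔsypQ pair if the backgrounds agree, and otherwise uses the intact pair's whole-culture result.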